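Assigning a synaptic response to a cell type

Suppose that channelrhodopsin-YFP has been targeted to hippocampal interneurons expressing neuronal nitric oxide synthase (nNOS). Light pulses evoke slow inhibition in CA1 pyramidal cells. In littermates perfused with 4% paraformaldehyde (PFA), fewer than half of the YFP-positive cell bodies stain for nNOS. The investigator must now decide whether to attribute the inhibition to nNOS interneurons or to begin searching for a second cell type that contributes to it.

The case for a second cell type rests on the unstained neurons truly lacking nNOS. That has not been established, because 4% PFA can obscure the protein, probably by masking its epitopes. Gentler fixation may roughly double the overlap.

Repeat the histology before interpreting the physiology. Omit the 4% perfusion and briefly immerse fresh blocks in 1% PFA in 0.1 M phosphate buffer, pH 7.4. Merely spending less time in 4% may not help. No duration is established, so test one, two and four hours at 4°C and take the earliest that maintains anatomy and fluorescence. The supporting evidence is sparse, so stain 4% tissue in parallel. Match light exposure, since prior activation may increase staining.

Compute 100 × double-positive somata / all YFP-positive somata for each animal, using thin optical sections. Pyramidal cells will also stain and cannot be negative controls.

If overlap becomes high, the original count gives little reason to seek another population, particularly as some remaining cells may show nNOS only in their processes. If it stays low, examine injected recombinase-negative animals for leak before assigning the response.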